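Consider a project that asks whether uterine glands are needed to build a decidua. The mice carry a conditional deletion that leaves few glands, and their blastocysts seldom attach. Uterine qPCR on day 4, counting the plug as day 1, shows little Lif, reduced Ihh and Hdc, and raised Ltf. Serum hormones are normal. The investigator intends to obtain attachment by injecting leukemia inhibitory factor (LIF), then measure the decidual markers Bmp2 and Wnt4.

Give LIF when the mutant's Ihh, Hdc and Ltf approach day 4 control levels, checking day 5 first. A blunted progesterone response can postpone receptivity, so the customary day 4 injection may fail where day 5 succeeds. Late attachment may still yield poor decidua. Before blaming the glands, lengthen priming in both genotypes by inducing diapause with ovariectomy and daily progesterone, then reactivate with estradiol and LIF. Recovery of Bmp2 and Wnt4 points to inadequate priming. This approach rests on one mutant line, so measure each new line's lag.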